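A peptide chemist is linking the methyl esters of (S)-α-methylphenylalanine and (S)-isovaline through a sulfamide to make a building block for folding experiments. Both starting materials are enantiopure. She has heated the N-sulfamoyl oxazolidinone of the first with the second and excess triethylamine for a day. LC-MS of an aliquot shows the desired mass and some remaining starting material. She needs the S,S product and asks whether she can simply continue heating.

Each α-carbon here carries a methyl group where an ordinary amino ester has a hydrogen. To see why that settles the question, work out how a mixture would arise.

1. In an ordinary amino ester, hot base can remove the α-hydrogen to give a planar enolate. The proton can return to either face, so some centres invert. This is the probable explanation for scrambling during oxazolidinone couplings, although the evidence is narrow and the cause untested.

2. Let p and q be the fractions inverted at the two centres. If they invert independently, the fraction retaining both configurations is (1−p)(1−q).

3. Inversion at both centres gives the mirror image, in a fraction pq. Its ordinary NMR spectrum is identical to that of the intended product.

4. Inversion at exactly one centre gives diastereomeric material. This can happen in two ways, so its fraction is D = p(1−q) + q(1−p).

5. Setting both fractions to 0.1 gives D = 0.18, and complete racemization gives D = 0.5. Such material has the correct mass but can show a substantial second set of NMR signals. With vulnerable esters, one would therefore prepare the sulfamoyl chloride without base and couple it briefly, adding base in the cold.

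6. Now apply the result to these partners. Neither stereocentre has a hydrogen to lose, so the first step cannot occur. Base can remove a sulfamide NH proton, but that breaks no bond to either stereocentre. Hence p = q = 0, and D = 0.

She can continue with the oxazolidinone reaction. Hindered amines often react slowly, so she should follow aliquots until conversion stops improving, watching for ordinary decomposition. She can then wash with dilute acid and brine, chromatograph, and characterize by NMR and LC-MS. The product keeps the S,S configuration of its starting materials.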